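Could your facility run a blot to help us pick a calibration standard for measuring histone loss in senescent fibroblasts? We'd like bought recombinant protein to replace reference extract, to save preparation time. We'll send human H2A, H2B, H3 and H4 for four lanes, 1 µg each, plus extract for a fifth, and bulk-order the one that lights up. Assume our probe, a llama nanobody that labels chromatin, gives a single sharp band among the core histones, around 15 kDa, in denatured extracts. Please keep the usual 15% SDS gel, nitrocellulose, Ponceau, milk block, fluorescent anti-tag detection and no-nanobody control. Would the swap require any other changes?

If exactly one recombinant lane lit up at the position of the extract band, I would have little reason to doubt it. The no-nanobody control exposes binding by the anti-tag reagent, and equal loads with Ponceau make a transfer artefact unlikely. A microgram is plenty for a probe that already sees its target in extract.

What if the extract lights up and all four histones stay dark? Failed detection would be excluded by the extract lane, and poor retention by Ponceau. I would be tempted to blame a modification missing from bacterially made protein, which is possible. But there is another way to get that pattern, because the extract lane is the only one where different histones are together.

A single band in a denatured extract suggests a single polypeptide without proving it. H2A and H2B are both about 14 kDa and run very close together, with H3 just above. Once SDS is removed during transfer and washing, overlapping proteins can partly refold and associate on the membrane. Nanobodies often recognise folded surfaces, and H2A and H2B together form a prominent exposed surface of the nucleosome. A probe needing that pair could give one sharp band where they overlap, yet bind neither alone. I can't tell whether this one does, but the five-lane layout would miss it and could make you abandon a workable recombinant standard.

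That would matter for the senescence measurement too, since the signal would depend on both partners and on how well they overlap. Testing it takes only spare wells and protein you are already sending.

I would keep the blotting conditions and add two lanes, one with H2A plus H2B and one with all four histones, at 1 µg of each, before any bulk order. If a single histone gives comparable signal alone and mixed, buy it. If only mixtures work, buy the simplest one that does and calibrate with it at a fixed ratio. If only the extract lights up, a native modification or variant becomes more likely, and you should keep the reference extract.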